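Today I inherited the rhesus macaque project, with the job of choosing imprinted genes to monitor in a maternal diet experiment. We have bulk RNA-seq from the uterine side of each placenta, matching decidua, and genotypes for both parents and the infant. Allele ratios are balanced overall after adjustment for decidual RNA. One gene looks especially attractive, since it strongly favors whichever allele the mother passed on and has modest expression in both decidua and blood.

Modest decidual expression shouldn't reassure me. A gene concentrated in the few maternal cells beside invading trophoblast would be diluted in that reference, carried into our placental pieces, and undercorrected despite the balanced totals. I'll request in situ hybridization across the boundary. If the mother's cells stain, I can't interpret the bulk ratio, whether or not trophoblast stains too. The deciding measurement is allele usage in trophoblast confirmed to have the infant's genotype. Pending that, the gene stays off the panel, recorded as maternally biased in tissue and unresolved in trophoblast.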